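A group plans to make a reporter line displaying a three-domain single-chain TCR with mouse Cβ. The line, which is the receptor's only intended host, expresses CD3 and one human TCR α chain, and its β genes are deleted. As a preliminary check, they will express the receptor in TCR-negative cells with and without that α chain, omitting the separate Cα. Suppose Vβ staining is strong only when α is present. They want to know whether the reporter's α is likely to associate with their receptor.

**1. When does a test with a lone α chain mislead?**

It misleads when it is used to predict pairing in a host that also makes β. Full-length human β can outcompete this kind of single-chain receptor for human α and remove most of the surface signal. Leaving it out can make a construct intended for ordinary T cells look worse than it is.

**2. Does that concern apply to the reporter?**

It does not. The reporter's β genes are deleted, so its α chain has no β to pair with, just as in the preliminary check. Adding β would model a cell that the group will never use and could hide pairing that matters to them. Primary T cells are not the destination either.

**3. How should they read the staining?**

They should compare it with the receptor-only background and take the increase at face value. This α can carry the receptor to the surface without its intended Cα. They should use the test as planned and conclude that association in the reporter is likely.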